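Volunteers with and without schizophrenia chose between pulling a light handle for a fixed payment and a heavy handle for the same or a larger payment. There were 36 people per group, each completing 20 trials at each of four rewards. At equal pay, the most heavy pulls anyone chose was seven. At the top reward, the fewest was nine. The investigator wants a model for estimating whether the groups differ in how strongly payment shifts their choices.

The standard approach is mixed logistic regression, whose weakness is that normal random effects may misrepresent people who always choose hard. A share p of them turns a choice rate f into p + (1 − p)f. If p is about three times larger in patients, it can suggest extra effort for small rewards and disguise a deficit for large ones. One then counts them by group and reports fits with and without them. This happens in some samples and not others, so inspect individual counts.

Here, everyone chose light at least 13 times and heavy at least nine times. Thus p = 0, nobody always chose easy either, and the ordinary derivation applies.

Let person i value heavy over light by aᵢ + bᵢr at reward r. Adding logistic decision noise gives

logit P(heavy) = aᵢ + bᵢr.

With G marking patients, write aᵢ = α + γG + uᵢ and bᵢ = β + δG + vᵢ, where uᵢ and vᵢ are jointly normal. Substitution yields

logit P(heavy) = α + γG + βr + δGr + uᵢ + vᵢr.

Fit this to all 72 people. Report δ, the difference in reward slopes, and the group contrasts at each reward, all with confidence intervals.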